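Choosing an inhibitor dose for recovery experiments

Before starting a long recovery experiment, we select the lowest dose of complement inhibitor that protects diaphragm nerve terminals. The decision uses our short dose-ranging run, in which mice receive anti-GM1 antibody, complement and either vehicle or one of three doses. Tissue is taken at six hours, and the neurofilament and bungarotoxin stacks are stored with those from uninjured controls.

1. Count only continuously branching terminals as protected. Broken neurofilament can remain bright, so signal measurements can flatten the dose response.
2. Blindly classify at least 100 bungarotoxin-selected endplates per mouse as normal, fragmented or absent. Fix criteria beforehand from injured and uninjured examples, because the pattern may vary between models.
3. Calculate 100 × normal / all scored endplates for each mouse, so that fragments count as injury.
4. Plot these values against dose and choose the lowest dose approaching uninjured values, since those represent full structural protection.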